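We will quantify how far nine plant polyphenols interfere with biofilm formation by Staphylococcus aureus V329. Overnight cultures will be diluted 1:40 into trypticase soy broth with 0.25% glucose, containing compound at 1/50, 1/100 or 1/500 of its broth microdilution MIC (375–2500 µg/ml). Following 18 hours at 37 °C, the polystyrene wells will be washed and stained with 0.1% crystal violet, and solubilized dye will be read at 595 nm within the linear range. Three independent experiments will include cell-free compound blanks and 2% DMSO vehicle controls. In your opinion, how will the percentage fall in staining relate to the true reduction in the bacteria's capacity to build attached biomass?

Let's begin with what crystal violet sees. It binds cells and matrix that survive washing, whether the cells are alive or dead. That is close to the attached biomass we want, and we are reading within the linear range.

Could we lose staining simply by killing bacteria? Our doses span 0.75 to 50 µg/ml, and each is at most 2% of that compound's MIC. To mimic a substantial antibiofilm effect, a compound would have to restrict growth appreciably at one fiftieth of its inhibitory concentration. We also start with a heavier inoculum than an MIC test uses and allow 18 hours, enough for a slightly slowed culture to catch up. Killing is therefore an unlikely explanation. The 2% DMSO may affect biofilm somewhat, but a matched vehicle control accounts for that.

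Could the polyphenols themselves alter the signal? Some oxidise to coloured products or deposit with broth proteins and retain dye, which would hide inhibition. Our cell-free blanks capture most of this. They would miss compound bound specifically to the biofilm, but with at most roughly 10 µg in a 200 µl well, much of it washed away, a large change in dye binding is unlikely against the heavy biofilm that V329 forms. If a compound had no effect on attachment or matrix assembly, we would expect blank-corrected staining close to the vehicle value.

So we expect the percentage fall in staining to be a fair, approximately one-to-one estimate of the reduction in attached biomass formed under these conditions. We calculate it as 100 × (1 − treated/vehicle), after subtracting each condition's own blank. A 60% fall means about 60% less wash-resistant biofilm, reasonably attributed to interference with its formation, although it does not tell us whether adhesion or matrix assembly was affected.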